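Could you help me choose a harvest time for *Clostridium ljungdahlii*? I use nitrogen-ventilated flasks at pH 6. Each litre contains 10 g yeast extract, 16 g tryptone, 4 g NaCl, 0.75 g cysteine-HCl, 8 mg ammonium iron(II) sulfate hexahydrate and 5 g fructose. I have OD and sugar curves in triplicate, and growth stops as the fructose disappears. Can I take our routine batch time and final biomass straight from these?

Curves like these arise when cells multiply until their sugar is spent, making that moment the natural end of the batch. They can mislead when yeast extract and tryptone are the only iron sources, because cells then run short of metal and ferment the remaining sugar with little growth. Your recipe already adds about 20 µM iron(II), the appropriate supplement for this organism at 5 g/L fructose. You can read your curves in the usual way.

1. For each flask, find the first sample without detectable fructose. The batch ended between that sample and the preceding one.
2. Take the OD at that point, subtracting the medium blank and correcting for any dilution needed to stay in the photometer's linear range.
3. Report the mean and standard deviation of both quantities, along with the sampling interval.
4. Schedule routine harvests for that time, holding starting OD, preculture age and temperature constant.

Include the full recipe with your figures, since they describe growth under those conditions.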